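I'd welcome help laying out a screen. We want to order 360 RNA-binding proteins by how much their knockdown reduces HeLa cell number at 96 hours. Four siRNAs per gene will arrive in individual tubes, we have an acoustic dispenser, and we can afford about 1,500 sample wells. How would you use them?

Your budget forces a trade between separating reagents, repeating them and trying others, although you need only one value per target. A reagent's unintended effects follow it into every repeat, so variety is what protects you.

Plating your siRNAs singly would take 1,440 wells for one pass. You'd have no replicate for quality control, and almost no room to challenge off-target hits.

Pooling each gene's four can give rankings at least as reproducible as averaging them afterwards, probably because each sequence is more dilute. Dispense 5 nM of each into one well and run two independent replicates, making 720 wells. Rank on mean within-plate robust z scores of log counts. Experience differs among labs, so begin with a subset in both formats, equally replicated, and seek the extra wells that singles would need only if they clearly track another vendor's averaged siRNAs better. Give whatever is left to new sequences against your strongest candidates.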